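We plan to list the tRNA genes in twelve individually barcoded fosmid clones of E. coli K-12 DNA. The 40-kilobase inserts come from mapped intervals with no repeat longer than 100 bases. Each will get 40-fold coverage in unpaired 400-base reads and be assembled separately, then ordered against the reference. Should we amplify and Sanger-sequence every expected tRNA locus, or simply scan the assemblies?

Mixing up clones in a shared run is the obvious concern, and your barcodes deal with that. More interesting is that your inventory comes after a reconstruction step. Whenever such a step systematically drops certain sequences, their absence gets mistaken for biology.

With whole K-12 genomes, this pipeline finds only about 46 of 86 tRNA genes, and deeper sequencing doesn't help. Entire tandem arrays fall out where contigs break, as do most tRNAs in rRNA operons.

That failure requires repeats too long for a read to cross. Yours are at most a quarter of a read long, and assembling each clone separately keeps copies elsewhere in the chromosome out of the problem. Reads can bridge every repeat into unique sequence. Take your second option: assemble, run tRNAscan, and report each insert's genes. You don't need locus-by-locus Sanger sequencing.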